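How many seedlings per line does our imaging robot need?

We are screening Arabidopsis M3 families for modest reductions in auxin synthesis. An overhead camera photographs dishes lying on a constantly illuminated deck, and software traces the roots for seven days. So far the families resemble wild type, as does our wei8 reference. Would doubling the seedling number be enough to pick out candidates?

Change the growth conditions before adding seedlings. Flat, constantly lit dishes can conceal weak auxin deficiency from any camera. Grow the plates upright off the deck, giving three dark days and then four days of continuous light, and load them only for the final photograph. Treated this way, even wei8 develops badly misdirected roots and degenerating meristems, so score downward distance divided by root length and inspect the tips. Evidence beyond wei8 is lacking and comes mostly from one laboratory, so verify that your reference stands out before discarding any families.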